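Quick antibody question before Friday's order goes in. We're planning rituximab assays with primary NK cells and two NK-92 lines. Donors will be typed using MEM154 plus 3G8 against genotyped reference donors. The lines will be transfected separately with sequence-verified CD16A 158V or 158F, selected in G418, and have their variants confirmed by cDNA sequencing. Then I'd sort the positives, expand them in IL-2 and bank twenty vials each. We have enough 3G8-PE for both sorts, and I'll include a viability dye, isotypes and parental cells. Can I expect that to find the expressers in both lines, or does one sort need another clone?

The two antibodies in your donor typing do different jobs. MEM154 binding depends strongly on residue 158, recognising V well and F poorly, so sorting with it could make a perfectly good F line look negative. By contrast, 3G8 recognises both variants, which is why it serves as the reference for total CD16 in that pair. Your sorts use the one that sees both.

It also binds CD16B, but that is a neutrophil concern and has no bearing on a cultured NK line. Parental NK-92 cells essentially lack surface CD16, so they give you a proper negative gate, and they supply the signalling adaptors that CD16A needs to reach the surface. G418 survivors that don't express the receptor will fall with the parental cells, while the viability dye removes dead cells that stain nonspecifically after selection.

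Because 3G8 binds at the Fc-binding region, it can block rituximab engagement and can stimulate the cells. That would matter if you went straight from the sorter into an assay. You are expanding and banking first, so the bound antibody will be internalised, shed and diluted long before then. Competition from rituximab isn't an issue either, since the cells won't have met it when you stain. Activation can cause some CD16 shedding, but that applies to both variants, and changing the clone wouldn't prevent it.

The lines may come out at somewhat different brightness, as separate transfections often do. That would not mean that 3G8 was missing one variant, and the sort doesn't have to tell V from F anyway. The cells are transfected separately with verified constructs, and cDNA sequencing confirms their identity independently of staining. Using the same reagent also keeps the two sorts more comparable than a second clone with its own affinity and labelling would.

So yes, you can expect 3G8-PE to find the expressers in both lines. Use the stock you have for both sorts, with the controls you listed, and leave the extra clone off Friday's order.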